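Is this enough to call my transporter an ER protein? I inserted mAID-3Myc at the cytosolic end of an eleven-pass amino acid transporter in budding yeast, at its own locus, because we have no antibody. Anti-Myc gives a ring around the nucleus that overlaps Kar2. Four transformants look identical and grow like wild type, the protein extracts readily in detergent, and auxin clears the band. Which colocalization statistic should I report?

You could end up labeling a vacuolar or plasma membrane transporter as an ER resident. A degron may hold up most molecules early in their journey, while the few that arrive sustain growth. Your transformants all share that tag, and neither extraction nor degradation tests delivery.

Make the same insertion with Myc alone, preserving the parent, linker and untranslated region. Determine location in that strain using compartment markers at different bud stages. Then image both strains without auxin, including ER and Golgi markers. Report background-subtracted signal in each mask divided by the cell's total, and judge strain differences against transformant variation. Expose longer for faint pools, and compare processing on one blot.

If the strains disagree, lean toward Myc alone. Verify it with another tag position, particularly if the ring persists. Your degron strain remains useful for depletion if a degron-free copy rescues it and an independent knockdown agrees. This artifact is sparsely documented, so only the comparison will tell you whether you have it.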